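Equal counts mean equal potency: that's what I'd have assumed on skimming about antiviral influenza particles. They work through a shortened RNA that interferes with normal virus, but a batch can count normally and inhibit weakly, probably because many particles no longer carry it.

My reading on freezing proteins has a similar twist. A small dose of additive keeps scattering level after thawing, yet spinning the tube reveals that hardly any protein stayed dissolved. It clumped before recording began. Both convenient readouts can look right with the essential achievement missing.

Now for my own job.

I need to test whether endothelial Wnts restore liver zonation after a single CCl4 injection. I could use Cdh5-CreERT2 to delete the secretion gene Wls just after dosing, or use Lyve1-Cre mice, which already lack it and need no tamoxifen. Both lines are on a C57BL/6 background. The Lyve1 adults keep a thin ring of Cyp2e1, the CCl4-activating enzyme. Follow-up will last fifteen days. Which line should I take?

Choosing Lyve1 means accepting a visible ingredient as a guarantee of the end result, though everything downstream could still fall short. The ring would be my particle count or level trace, with necrosis the thing I actually need. I'd expect a thin lesion, but these mice can have no detectable injury. The evidence is sparse, and weak CCl4 activation is only a possible explanation. Their abnormal zonation on day 15 would look like failed repair when it was there all along.

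I can't turn this into a rule that thin rings protect, since other zonation mutants sustain reduced or unchanged injury. Each genotype has to be measured.

I'll take the inducible line: CCl4 on day 0, then three daily tamoxifen doses, and the same for Cre-only controls. I'll add both genotypes without CCl4, because deletion itself disturbs zonation. Before interpreting day 15, I want similar serum ALT and AST rises on day 2, backed by histology on days 3–5.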